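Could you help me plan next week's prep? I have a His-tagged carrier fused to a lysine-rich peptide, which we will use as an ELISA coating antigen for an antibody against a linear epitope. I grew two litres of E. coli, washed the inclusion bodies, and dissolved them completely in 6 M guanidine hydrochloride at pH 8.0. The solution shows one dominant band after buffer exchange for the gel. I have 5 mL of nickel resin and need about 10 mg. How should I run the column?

Use an ordinary denaturing nickel purification. Lysine-rich fusions can bind poorly when they are loaded from native, soluble lysate, perhaps because the tag is buried or the protein sticks to host material. That is when 15–18 hours with 0.2% sarkosyl before clarification can help. Your protein is already dissolved in 6 M guanidine, which unfolds it and disrupts such associations, so the detergent step has no job to do.

1. Centrifuge and filter the solution to remove remaining particles.
2. Equilibrate the resin in the same guanidine buffer, without EDTA, and load slowly within its stated capacity.
3. Wash with 8 M urea buffer at pH 8.0 containing 500 mM NaCl and 10–20 mM imidazole until the absorbance settles.
4. Elute with 250–500 mM imidazole in the urea buffer.
5. Examine the fractions by SDS-PAGE, first removing guanidine from any sample that contains it, because it precipitates with SDS.

Pool the clean fractions and measure their concentration. A linear epitope does not require refolding, so dilute into coating buffer and confirm antibody recognition.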